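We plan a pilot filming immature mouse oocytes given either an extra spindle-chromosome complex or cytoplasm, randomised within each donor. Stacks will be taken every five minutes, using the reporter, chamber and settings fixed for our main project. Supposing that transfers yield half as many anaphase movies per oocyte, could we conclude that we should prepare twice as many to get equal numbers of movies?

Donor quality is the usual objection, but randomising within donors handles it.

More interesting is that you're comparing living cells through a procedure that can affect them unequally. Electrical pacing of heart cells, for instance, can hide genetic differences visible during spontaneous beating. With oocytes the distortion may run the other way, as extra chromosomes may increase sensitivity to filming and enlarge the gap.

That misleads only someone who applies the result to unfilmed cells. You want the yield under filming, with exactly the conditions you'll use later. An oocyte that stalls costs you one movie, whatever stopped it.

So yes, run the pilot as planned. Divide the number of movies you need by each group's yield, which on your supposition means preparing about twice as many transfers.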